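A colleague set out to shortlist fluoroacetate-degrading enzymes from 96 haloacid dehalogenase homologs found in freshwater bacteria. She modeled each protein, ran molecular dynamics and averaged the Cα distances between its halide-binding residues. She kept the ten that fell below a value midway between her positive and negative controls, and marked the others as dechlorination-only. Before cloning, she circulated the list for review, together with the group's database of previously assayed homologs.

This list may write off real defluorinators among the 86 rejects while giving unearned confidence to the ten survivors. Pocket distances overlap between the two kinds of enzyme, so a boundary drawn between controls says little about new proteins. Activity is shaped partly by remote residues, including the C-terminal tail. Selecting the positive control's clade would also be unreliable.

She should relabel all 96 as untested and make the assay database the basis of selection. That means aligning everything end to end with a structure-aware method, dropping invariant sites, one-hot encoding the rest and training a 1,000-tree random forest on confirmed positives and negatives. After tuning by cross-validation, she should compare it with a nearest-homolog rule on clusters excluded from training. Poor performance from both would justify choosing purely for diversity.

Given useful predictions, she could clone eight dissimilar homologs scoring over roughly 0.8 and two scoring lower. Few such predictions have been checked in advance, so she should test both fluoroacetate and chloroacetate, confirm purified hits by ion chromatography and update the model.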